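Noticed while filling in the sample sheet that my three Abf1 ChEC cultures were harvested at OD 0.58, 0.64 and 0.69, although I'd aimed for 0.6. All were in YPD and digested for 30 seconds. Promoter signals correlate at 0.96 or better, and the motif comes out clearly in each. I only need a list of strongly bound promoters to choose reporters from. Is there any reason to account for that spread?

No, there's nothing to correct. ODs of 0.58 to 0.69 are all mid-log in YPD and span only about a quarter of a doubling. With correlations of 0.96 or better and a clear motif in each, your replicates are behaving as they should. Just record the actual values on the sheet.

To make the list, normalize each replicate for depth, rank promoters by mean signal and keep those near the top in all three. Favour ones with a good Abf1 motif under the peak and, if you have a free MNase control, clear enrichment over it, since open promoters get cut to some extent anyway.

When choosing reporters, look at each candidate in the browser and prefer a single clean site that you can assign to one gene, as divergent promoters can be ambiguous. Strong binding doesn't always mean that expression depends on Abf1, so take several forward and build a motif-mutant version of each alongside.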